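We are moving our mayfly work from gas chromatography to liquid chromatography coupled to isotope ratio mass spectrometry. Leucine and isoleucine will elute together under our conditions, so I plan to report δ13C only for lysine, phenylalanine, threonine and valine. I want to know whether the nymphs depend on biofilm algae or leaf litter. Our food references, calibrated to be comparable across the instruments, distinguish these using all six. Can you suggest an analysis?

That merged peak removes two amino acids on which your source separation might rest. Even losing isoleucine alone blurs diatoms with prasinophytes in one reference library, conceivably by discarding a contrast unique to it. Labels still come out, so they offer no reassurance.

Before switching, fit the references on all six and on your four, subtracting each sample's own panel mean each time. Compare cross-validated confusion between biofilm and litter specifically. If they remain distinct, use the new instrument and centre nymphs over those four. If they overlap, keep gas chromatography for this project.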